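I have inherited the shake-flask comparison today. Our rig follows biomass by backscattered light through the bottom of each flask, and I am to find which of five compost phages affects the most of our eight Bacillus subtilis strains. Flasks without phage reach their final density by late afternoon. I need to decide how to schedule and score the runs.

Stopping when the controls level off would free the rig, but any phage that lyses afterwards would look harmless. Using backscatter does nothing to change that. I will leave every flask running and integrate its blank-corrected signal from infection to hour 24, then divide by the matching control's integral. I will provisionally count values under 0.8 as hits and check that against flask-to-flask noise. The first time the running ratio dips under 0.8 gets its own entry, so that I never mistake a slow phage for a narrow one.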